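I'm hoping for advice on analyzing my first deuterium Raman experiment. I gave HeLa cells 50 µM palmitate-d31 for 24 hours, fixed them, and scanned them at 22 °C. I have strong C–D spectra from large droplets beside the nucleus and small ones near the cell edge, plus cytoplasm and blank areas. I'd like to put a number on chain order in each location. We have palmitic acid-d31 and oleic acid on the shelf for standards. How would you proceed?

Order two more lipids, DPPC-d62 and unlabeled DOPC. That purchase will affect your answer more than any fitting detail.

After this much palmitate, droplets tend to give a narrower band at lower wavenumber than fluid lipid does. Your two acids will produce spectra that vary with ratio, which looks reassuring, yet none may match the droplets. Poor mixing is the likely reason, and staying with oily, oleic-rich samples cannot supply an ordered band. The phospholipid pair covers almost everything you should see, even in droplets made mostly of neutral lipid.

**At the bench.** Define x as DOPC/DPPC-d62 and make seventeen chloroform mixtures, from 0 to 8 in half steps. Dry each on calcium fluoride and record around ten locations at room temperature. Verify that each spot is uniform. Add a dish given palmitate plus arachidonate, so you can test the series against both fluid and ordered droplets. Let replicate scatter set your tolerance, as the supporting evidence is largely visual.

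**At the computer.** Keep 2000–2300 cm⁻¹, subtract the slope and normalize each standard. For every wavenumber, regress intensity against x with piecewise cubic Hermite polynomials, placing knots at 0, 2, 4, 6 and 8. Call the result y(x). Discard dim pixels, then minimize the squared difference between each cell spectrum and αy(x) + βb + γν + δ, where b is your blank and ν is wavenumber. Constrain α and β to be nonnegative.

**When comparing locations.** Droplets should lie near 0 and cytoplasm usually near 2–4. Look closely at residuals at zero. A droplet peaking below pure DPPC-d62 is out of range and probably more ordered than its score, so two droplet classes at zero need not be identical. Report x as an order index, without converting it to fat composition or viscosity, and make little of differences between high values.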